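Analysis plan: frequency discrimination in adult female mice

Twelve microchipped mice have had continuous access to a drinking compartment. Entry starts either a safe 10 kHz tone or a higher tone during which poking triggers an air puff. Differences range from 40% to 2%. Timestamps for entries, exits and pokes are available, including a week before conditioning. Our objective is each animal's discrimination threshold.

Momentary visits are probably seldom drinking attempts, and counting them as withholding would inflate false alarms and thresholds. We will therefore locate the brief, almost pokeless peak in the pre-conditioning duration histogram and, if it is distinct, fix a cutoff covering it before scoring. Shorter visits will be excluded irrespective of tone or response. Threshold will be where d′, the difference between the normal quantiles of punished and safe withholding rates, reaches 1. Because some rapid departures are real avoidance, we will present filtered and unfiltered thresholds alongside each tone's excluded fraction.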